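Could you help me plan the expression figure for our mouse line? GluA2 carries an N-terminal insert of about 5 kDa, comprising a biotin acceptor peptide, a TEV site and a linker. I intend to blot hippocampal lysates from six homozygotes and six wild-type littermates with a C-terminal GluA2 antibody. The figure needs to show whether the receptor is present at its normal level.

GluA2 carrying this insert blots as a smeared doublet that looks depleted, while the same lysate gives one band at the wild-type level after tag removal. A direct comparison would therefore suggest a false expression defect. How the tag lowers the signal is unsettled, but cleavage restores it.

1. Homogenize each hippocampus without SDS, heating or iodoacetamide, all of which inactivate TEV.
2. Divide all twelve lysates into TEV and vehicle tubes. Pilot a 1:50 mass ratio of enzyme to protein, at pH 8 with 1 mM DTT, for 1 hour at 30°C.
3. Denature afterward and run the four conditions together within the linear range. Your antibody recognizes the retained portion.
4. Confirm that digestion leaves a single band near wild-type size, eliminates anti-tag signal and does not alter wild type. Adjust it if any check fails.
5. Measure the entire band region, smear included, normalize to loading, and calculate genotype ratios with confidence intervals.

Show the vehicle lanes in your figure, and base its expression claim on the cleaved ratio.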